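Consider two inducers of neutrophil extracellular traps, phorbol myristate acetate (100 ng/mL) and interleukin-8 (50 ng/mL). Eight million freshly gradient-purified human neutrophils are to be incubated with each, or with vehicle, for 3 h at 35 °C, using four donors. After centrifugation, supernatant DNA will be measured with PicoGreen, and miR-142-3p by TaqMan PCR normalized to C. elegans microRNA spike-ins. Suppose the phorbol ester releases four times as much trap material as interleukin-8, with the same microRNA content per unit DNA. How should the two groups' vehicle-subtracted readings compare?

PicoGreen responds to accessible double-stranded DNA and TaqMan to recovered miR-142-3p, whatever their origin, so ruptured neutrophils could contribute to both. With no traps at all, though, you would expect readings near vehicle. Fresh neutrophils largely stay intact for three hours, and subtraction removes their shared handling damage. To distort a fourfold difference, additional stimulus-specific rupture would have to rival the interleukin-8 signal. That is unlikely with interleukin-8, while membrane breakdown with phorbol ester is mostly part of trap release itself.

Centrifugation could also hide signal by pelleting traps with the cells. This lowers both readings, but changes their ratio only if the fraction lost differs substantially between stimuli. With identical collection and gentle spinning, I would expect this to blur the ratio without overturning it.

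You should therefore see roughly four times as much vehicle-subtracted DNA and miR-142-3p with phorbol ester, and similar microRNA per unit DNA in both groups. The spike-ins correct for recovery and will preserve that difference. Convert the PCR results to linear quantities before subtracting vehicle. Fourfold corresponds to about two cycles earlier, though the raw gap will be smaller if the vehicle background is appreciable.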